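How dead is a "dead" mutant? The K78I version of the kinase LKB1 is widely called inactive, yet it restores gene expression in tumour cells lacking the enzyme. That function then seems to need no catalysis, although the mutant probably just retains enough to support it.

Likewise, a potent enzyme with a disabled active site can still stop yeast growing when strongly expressed. Catalysis again looks irrelevant, probably because many feeble molecules add up. Both readings probably mistake a reduction for an absence.

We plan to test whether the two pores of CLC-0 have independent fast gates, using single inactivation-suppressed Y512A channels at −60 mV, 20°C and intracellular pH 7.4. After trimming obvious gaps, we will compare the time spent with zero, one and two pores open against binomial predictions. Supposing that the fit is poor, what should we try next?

Before proposing coupled gates, question the disabling mutation, as one should for those enzymes. The counterpart of leftover catalysis is leftover slow gating, which shuts both pores at once. Even occasional closures count heavily because they last longer. They swell the zero level, so independent pores appear to cooperate.

At this voltage and pH, Y512A still closes its slow gate about once a second. Some closures last under 200 ms and survive trimming by eye. Plot the cumulative zero-current dwells semilogarithmically, fit the initial straight portion for τ₀, and remove all events beyond 5τ₀, about 50 ms, from both the zero level and the total time. Repeat the binomial test with cutoffs from 4τ₀ to 10τ₀. If slow closures caused the mismatch, it should shrink. If it persists, try the much cleaner C212S background or fit explicit inactivated states.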